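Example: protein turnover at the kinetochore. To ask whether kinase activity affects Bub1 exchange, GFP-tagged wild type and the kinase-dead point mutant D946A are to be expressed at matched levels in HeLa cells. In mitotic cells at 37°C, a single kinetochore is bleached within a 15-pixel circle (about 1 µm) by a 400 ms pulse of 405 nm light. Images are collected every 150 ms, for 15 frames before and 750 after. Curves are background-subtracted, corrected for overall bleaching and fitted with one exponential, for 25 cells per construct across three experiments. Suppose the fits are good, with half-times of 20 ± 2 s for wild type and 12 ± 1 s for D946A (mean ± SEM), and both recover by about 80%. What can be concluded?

Let's ask what separates these two sets of curves besides the mutation. The tag, expression level, temperature and bleach are shared, but we should check that shared errors really cancel.

Recovery during the bleach and before the first frame would cost the faster protein more. Yet roughly half a second against a 12 s half-time loses only about 3% of the recovery, and it barely changes an exponential's fitted rate. Diffusion across 1 µm should also be much faster than either half-time, so we are mainly measuring binding exchange.

Next, a slower curve could be cut short, making its plateau and half-time sensitive to the bleaching correction. We record for about 112 s, more than five wild-type half-times, so both curves essentially finish. With good fits and matching plateaus, a correction error is unlikely to create a 1.7-fold difference.

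Finally, any endogenous Bub1 could supply kinase activity to the mutant cells. That would most plausibly shrink the difference, and it gives us no reason to discount the one we see.

We can conclude that D946A exchanges faster at kinetochores than wild-type Bub1, with apparent off-rates of about 0.058 and 0.035 per second, and a similar mobile fraction of about 80%. The 8 s gap is around three and a half times its standard error. This supports a role for kinase activity in prolonging Bub1 residence, although it does not identify the relevant phosphorylation. An acute Bub1 inhibitor would be the natural way to confirm that the mutation acts through lost catalysis.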